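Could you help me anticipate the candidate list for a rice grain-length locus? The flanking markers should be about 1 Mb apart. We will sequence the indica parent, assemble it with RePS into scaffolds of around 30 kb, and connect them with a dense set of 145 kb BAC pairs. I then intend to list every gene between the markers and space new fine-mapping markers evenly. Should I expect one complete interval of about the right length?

You should not count on that from this build. When RePS links rice scaffolds of that size directly with inserts about five times longer, super-scaffolds can come out nearly twice as long as they should, even with dense ends. Your marker spacing would then be unreliable. The skipped neighbors probably go into separate, interleaved chains, in which case reading along one chain would also miss candidate genes.

The most useful change is to put intermediate links ahead of the BACs.

1. Finish plasmid scaffolding, then download a collinear japonica assembly. Even a fragmented draft serves, and the approach works between indica and japonica at about 6x coverage.
2. Align your scaffolds to it. Connect those that unique anchors place one after another, with at least two pieces of evidence for each connection.
3. Carry over order, orientation and approximate gap lengths only. Never fill gaps with japonica bases, which could pass for your parent's alleles. Keep the borrowed lengths out of any genome size estimate.
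4. Add the BAC pairs and anchor the result to your map.
5. Compare the entire span, counting gaps, with an independent genome size, and check marker order within super-scaffolds.

Together, these steps give megabase super-scaffolds whose long-range order largely matches the genetic map, so your interval may well lie in one or a few pieces. Highly repetitive reads will remain unassembled. About a tenth of the assembled sequence will remain unmapped, but it contains very few genes.

Correct marker order does not prove local joins, and japonica's order could hide a rearrangement in your parent, so confirm the joins around leading candidates in the parent's own DNA.

Use a BAC-only version only if it has a normal span, places most sequence and shows consistent local order. Otherwise, draw both your gene list and your markers from the bridged build.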